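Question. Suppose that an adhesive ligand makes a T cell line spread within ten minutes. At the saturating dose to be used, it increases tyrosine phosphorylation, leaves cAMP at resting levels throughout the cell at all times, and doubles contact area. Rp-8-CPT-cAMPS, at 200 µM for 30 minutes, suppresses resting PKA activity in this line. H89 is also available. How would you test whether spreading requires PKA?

Model answer. Pairing a competitive antagonist with a strong stimulus raises the possibility that the cell will make enough of the natural competitor to overcome the drug. This probably explains why Rp-8-CPT-cAMPS can fail in CEM cells given abundant CXCL12, which raises cAMP despite Gi coupling, yet work with three- to fourfold less chemokine.

Such an escape requires cAMP to rise, however, and this ligand leaves it unchanged. The antagonist faces the same competition as at rest, where it is effective, so there is no reason to weaken the stimulus.

Pretreat with 200 µM antagonist or vehicle for 30 minutes, with H89 in parallel, and use the saturating ligand dose. Measure area at ten minutes against each treatment's unstimulated control. Reduced spreading with both inhibitors would support a role for PKA.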